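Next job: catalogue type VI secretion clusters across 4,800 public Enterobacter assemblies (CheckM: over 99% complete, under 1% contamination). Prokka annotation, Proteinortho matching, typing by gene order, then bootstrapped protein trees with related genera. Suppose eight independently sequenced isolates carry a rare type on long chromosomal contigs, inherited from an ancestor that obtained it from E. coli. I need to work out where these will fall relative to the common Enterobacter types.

Let's start by asking whether the E. coli sequence could be contamination. An Enterobacter genome is roughly 5 Mb, so 1% is about 50 kb, against roughly 20 to 40 kb for a cluster. CheckM also counts marker genes, so it could miss stray accessory DNA altogether. But we would need the same foreign cluster misassembled into long chromosomal contigs in eight independent isolates, which is very unlikely.

Next, could time have erased the donor signal? We can set two distances side by side. Core proteins from distinct type VI families often differ at roughly half their positions or more, whereas a cluster transferred within the history of one Enterobacter lineage has probably changed by a few percent, perhaps ten. Drift towards host base composition is slow and largely synonymous, and it doesn't make proteins converge on the resident types. TssB, TssC, TssF and TssK together give us roughly 1,700 positions, so even 5% divergence supplies about 85 differences. Saturation might blur the deepest branches, but hardly this one.

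Finally, could we compare the wrong copies? A genome can carry two or three systems, and Proteinortho may merge or split their components, while VgrG, Hcp and effectors often move separately. Our gene-order typing lets us assign conserved core proteins to their own locus, so this should affect an occasional gene at most.

We should therefore expect the eight rare clusters to group together, within or sister to the corresponding E. coli clusters and apart from the common Enterobacter types, probably with strong bootstrap support. Nesting within E. coli requires that our references sample the donor type well; with sparse sampling, we may see only a sister relationship. Any common clusters in those same isolates should still fall with their usual Enterobacter types, and their housekeeping genes will remain Enterobacter. The planned workflow should recover this pattern.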